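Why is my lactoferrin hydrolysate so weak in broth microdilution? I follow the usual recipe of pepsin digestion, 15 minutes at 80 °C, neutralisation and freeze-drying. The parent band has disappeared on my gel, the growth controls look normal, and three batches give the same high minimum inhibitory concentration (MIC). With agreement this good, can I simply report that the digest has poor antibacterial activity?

So far you can report that only for the heated digest. Heat inactivation of pepsin can cost something like twentyfold in potency, and batches that share the step will share the loss. People overlook this because lactoferricin is heat stable. However, the activity of the mixture may rest on other fragments, which might unfold or aggregate. That mechanism remains unproven.

You can inactivate pepsin without heat by adding 1 M NaOH gradually, with stirring, to a steady pH of 8.0. Do that to half of each new batch and heat the other half. Bring them to the same pH and salt content, dry them unfractionated, and assay them together with one endpoint and concentrations based on starting protein.

Now calculate MIC(heated)/MIC(unheated). Two is within dilution noise, but four or more in separate batches points to heat damage. You need your own ratio, because the effect is not well established across organisms.

Include a salt-matched enzyme blank and undigested lactoferrin, which may equal or beat either digest.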